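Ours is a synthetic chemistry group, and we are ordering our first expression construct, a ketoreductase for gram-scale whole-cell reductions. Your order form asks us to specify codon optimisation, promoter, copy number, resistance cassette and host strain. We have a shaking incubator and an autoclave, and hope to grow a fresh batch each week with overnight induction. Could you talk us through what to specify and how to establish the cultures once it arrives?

We suggest a standard pET-28a setup:

- Choose E. coli codon optimisation.
- Specify the IPTG-inducible T7lac promoter.
- Keep the low-to-medium copy pBR322 origin.
- Select kanamycin resistance, since ampicillin degrades during overnight cultures.
- Use BL21(DE3), ordered already transformed.

Streak onto LB agar with 50 µg/mL kanamycin, grow one colony, and store in 20% glycerol at −80 °C (borrow space if necessary). Each week, start an overnight culture from that stock and dilute 1:100 into Terrific Broth with 100 µg/mL kanamycin, filling flasks one-fifth full. Shake at 37 °C to OD600 0.6 to 0.8, add 0.2 mM IPTG, and continue overnight at 20 to 25 °C. Centrifuging should give 10 to 20 g wet cells per litre, which usually freeze well.

Before ordering, settle cofactor recycling: use isopropanol if your enzyme accepts it, or otherwise co-express glucose dehydrogenase and add glucose with pH control.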